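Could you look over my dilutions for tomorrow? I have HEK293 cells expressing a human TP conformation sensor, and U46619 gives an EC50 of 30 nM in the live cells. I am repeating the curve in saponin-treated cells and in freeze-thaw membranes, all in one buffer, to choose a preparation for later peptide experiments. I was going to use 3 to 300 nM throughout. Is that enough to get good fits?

Go higher, with eight half-log points from about 10 nM to 30 µM, solubility permitting. Opening cells often lowers prostanoid receptor affinity itself, so neither a shared buffer nor an unamplified sensor guarantees the same EC50. Allow for roughly 300 to 900 nM in membranes, which is 10 to 30 times your value, and 150 to 300 nM after saponin. Your current top dose might reach only half-maximum or less. Experience across labs is mixed, so check the shift against live cells tomorrow, and confirm each plateau before normalizing.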